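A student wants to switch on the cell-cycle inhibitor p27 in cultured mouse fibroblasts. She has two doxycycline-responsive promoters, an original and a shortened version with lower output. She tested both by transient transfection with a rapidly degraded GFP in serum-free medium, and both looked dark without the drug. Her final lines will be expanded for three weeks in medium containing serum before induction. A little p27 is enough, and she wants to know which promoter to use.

**Question 1. Does the lower output make the shortened promoter the safer choice?**

No. Induced strength and off-state activity are separate properties, and a deletion can remove DNA needed for repression. Budding yeast shows how this happens. Its truncated GALL promoter is about 50-fold weaker than GAL1 when induced, yet leakier in raffinose, probably because it lacks one of two adjacent Gal4 sites needed for full inhibition by Gal80. That ranking says nothing about her two promoters, so she has to measure them. Three weeks of leak could select for cells that have silenced p27.

**Question 2. Both looked dark. What should she measure instead?**

Rapidly degraded GFP hides weak expression, transfection gives variable copy numbers, and she tested a medium in which her cells will not be expanded. The medium matters especially because serum can contain traces of tetracyclines. She should proceed as follows.

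1. Integrate each promoter at the same locus, driving a fluorescent protein without a degron, and verify that there is one copy.
2. Measure steady-state fluorescence in every medium used before induction, including her actual serum lot.
3. Subtract the signal of reporter-free cells grown in each matching medium.
4. Calculate leak = corrected uninduced signal / corrected, fully induced signal of the original promoter. A shared reporter and denominator let her compare how much unwanted protein each candidate makes.
5. Use the destabilized reporter to follow induction and shutoff in single cells, then choose the tightest promoter that is sufficiently fast, strong and uniform.

**Question 3. If the winner shows no detectable leak, is she finished?**

She still needs a functional check, because fluorescence can miss rare events. In the final p27 line, she should compare the fraction of arrested cells with that of the parental line, both after expansion and in an uninduced control at the last time point. If it is too high, she should shorten the expansion or add a second control over the protein's activity.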